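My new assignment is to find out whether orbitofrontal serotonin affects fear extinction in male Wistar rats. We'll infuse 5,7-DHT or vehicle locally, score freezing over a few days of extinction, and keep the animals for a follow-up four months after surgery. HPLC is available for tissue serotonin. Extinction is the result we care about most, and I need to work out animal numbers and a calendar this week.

Above all, I must add rats whose tissue I can collect on the first day of extinction. That means at least five lesioned and five sham for my one target region, more if our HPLC is variable. They'll go through the same surgery batch, with infusions, anesthesia, analgesia, food and conditioning matched to the others, and a random draw will decide which ones they are.

My reason comes from male Lister Hooded rats. Their orbitofrontal serotonin is about 80% down three weeks after this kind of lesion, but can be at sham levels beyond three months, even in animals that had reversal deficits. It probably reflects fibers growing back, though that's unproven, and a milder lesion at the outset could also account for it. I can't assume the same course in Wistars, but with only month four tissue I might discard useful rats and still not know their state during extinction.

I'll aim to start extinction at three weeks. That's just prudence, as it isn't settled that waiting reduces behavioral effects. If extinction grows into a long test needing sustained depletion, I'll budget another set for its last day. Everyone else gets assayed after follow-up.

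Each collection needs its own sham orbitofrontal samples. I can't economize by using each rat's medial prefrontal cortex, where serotonin can go up after this lesion. I'll calculate percentage loss as 100 × (sham mean − lesion mean) / sham mean and compare dates with confidence intervals. Merely failing to differ from sham won't count as recovery.

This is a serviceable design, not a proven best one, and it checks our procedure rather than every rat. Poor early depletion means fixing the procedure before reading anything into freezing. Strong depletion on both dates means terminal tissue will do for repeats of this schedule. A large loss followed by a clearly smaller one means recovery, which I couldn't call regrowth without staining fibers. In that case I'll keep the early cohort as standard and leave the normal-looking rats in the dataset.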